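HepG2 liver cancer cells contain almost no RNA for NSD1, an enzyme that most cells make. Silencing it there probably yields little except noise, and an investigator could decide that other enzymes cover for it, when there was hardly anything to remove.

Yeast can mislead similarly. An inherited deletion strain may grow slowly whichever replacement enzyme it receives, possibly because earlier engineering rearranged its chromosomes. Strong and weak enzymes then look alike. In each case, a trusted stock has a deficiency that flattens the comparison.

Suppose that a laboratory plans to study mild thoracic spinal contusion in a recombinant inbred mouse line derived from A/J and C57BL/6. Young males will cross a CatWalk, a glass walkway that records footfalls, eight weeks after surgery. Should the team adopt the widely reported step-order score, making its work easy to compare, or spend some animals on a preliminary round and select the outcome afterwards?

The first course presumes normal function in a stock where nobody has measured it. The mouse line corresponds to the cells or yeast, and orderly stepping to the enzyme or growth capacity taken for granted. If stepping is already disordered, injury may add little, and lasting damage will pass for recovery.

One parent gives grounds for concern. Healthy A/J mice place their paws abnormally and score only about 50% on step order, known as the regularity index. That probably explains why these measures miss their mild contusions. Whether the derived line inherits this gait remains a suspicion.

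Take the second course, and choose readouts for the strain. Run sham and injured mice to eight weeks, averaging at least three uninterrupted crossings each, and demote measures on which the groups look alike. Include the two that reveal the A/J deficit: chiefly girdle support, the share of time on only the front or only the hind pair, and secondarily four-paw support. Test for shifts in either direction, adjust for speed, and compare with open-field locomotor scores before fixing the outcome.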